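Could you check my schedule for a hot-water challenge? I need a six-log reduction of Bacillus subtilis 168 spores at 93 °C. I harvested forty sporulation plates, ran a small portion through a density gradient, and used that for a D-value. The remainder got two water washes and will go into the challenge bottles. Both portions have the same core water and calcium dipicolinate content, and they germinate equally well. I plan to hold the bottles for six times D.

Data like yours arise when the cleanest portion of a harvest is characterized and the bulk is saved for use. Purification can lower wet-heat resistance while leaving all three of your checks unchanged, particularly with plate-grown spores. If the bulk's D-value were, hypothetically, 1.5 times yours, you would achieve only four logs. That is no correction factor, so measure the twice-washed material directly.

Heat it at 93 °C in the bottle liquid, at the challenge concentration, and count survivors at intervals. Plot the log10 surviving fraction and find when it reaches −6. Use six times D, with D = −1/slope, only if the whole stretch is straight.

Run the gradient portion alongside, with equal counts, storage and preheating, and repeat with another harvest. This check matters because the effect has been examined in few strains.

Base the hold on the slowest washed batch, plus bottle heating time and a batch margin. Confirm it with enough of those spores in the coldest bottle, and start again if you alter the washing.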